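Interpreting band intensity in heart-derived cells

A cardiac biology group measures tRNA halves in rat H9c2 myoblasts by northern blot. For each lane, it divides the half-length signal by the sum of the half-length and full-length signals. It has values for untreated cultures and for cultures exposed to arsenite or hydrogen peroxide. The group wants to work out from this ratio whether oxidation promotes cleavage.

A simple model shows which experiment can answer this.

1. Let H be the cleaved fraction. Angiogenin and related RNases cut tRNA at a rate c, which rises when they leave their inhibitor, RNH1.

2. Cut molecules disappear through decay, with rate constant d, and probably through resealing by RTCB ligase, with rate constant r. While H is small, its rate of change is c − (r + d)H.

3. H therefore tends toward c/(r + d). This is only a sketch, but it shows that one band reflects two adjustable processes.

4. Apply the behaviour of human U2OS cells. Peroxide lowers r but leaves c tiny, so halves stay scarce despite real oxidation. Arsenite raises c without detectably lowering r, giving modest accumulation. Menadione raises c and lowers r, so the effects multiply.

5. To credit oxidation, an antioxidant should prevent the increase. N-acetylcysteine (NAC) abolishes menadione's effects but stops neither RNase release nor cleavage under arsenite. An arsenite band consequently cannot settle the question, although NAC resistance does not exclude all redox chemistry.

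6. The central experiment follows. Expose cells to 100 µM menadione for two hours, with parallel vehicle, 5 mM NAC, and menadione plus NAC cultures. Measure H with 5′ probes for tRNA-Gly-GCC and initiator tRNA-Met. Confirm any rescue with a non-thiol antioxidant, as NAC can remove menadione chemically.

7. Examine each term independently. Precursor tRNA-Tyr fragments indicate reduced RTCB activity. For release, express C-terminally His-tagged angiogenin for 48 hours, apply the stress, immunoprecipitate the tag from cytoplasmic lysate, and look for less RNH1 per recovered angiogenin. Showing that angiogenin itself makes the halves requires knockdown or knockout.

8. Test the prediction that 500 µM arsenite plus 1 mM peroxide yields more than either alone.

The premises rest on single doses in one line, and other laboratories' findings are inconsistent. Check them in H9c2 cells across several concentrations and times before interpreting H.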